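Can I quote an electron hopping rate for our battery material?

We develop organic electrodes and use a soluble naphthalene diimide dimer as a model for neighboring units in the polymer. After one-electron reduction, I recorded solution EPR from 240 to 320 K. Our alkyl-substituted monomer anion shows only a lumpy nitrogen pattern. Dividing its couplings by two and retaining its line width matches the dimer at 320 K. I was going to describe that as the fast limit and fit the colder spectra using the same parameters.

You could end up claiming a fast limit you have not reached and reporting electrons as more mobile than they are. The monomer's lumps conceal proton couplings. In the dimer these get averaged, reducing their share of the width by a factor of up to √2. A simulation that leaves them as constant broadening comes out too wide at the correct rate, so the optimizer raises the rate or simply fits badly. Your 320 K match may arise because real exchange broadening replaces the width lost through averaging.

Here is a sounder route.

1. Obtain the resolved couplings from a monomer with the connecting group attached.
2. Measure the concealed ones by proton ENDOR in frozen solution, such as Q-band Mims at 80 K. Measure the dimer too, because similar spectra justify sharing parameters.
3. See whether DFT predicts that ENDOR pattern. It can leak too much spin onto the connector. If so, treat the diimide's spin fraction as adjustable, leave relative populations within fragments intact, and calculate distributed point-dipole tensors. Add contact contributions separately, for example from scaled DFT, as the dipolar part averages to zero.
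4. Let the strongest isotropic proton couplings exchange together with the nitrogens. A nucleus couples only when the electron is on its unit.
5. Determine a new residual width from the monomer at each temperature, using that full model with virtually no exchange. Skipping this double-counts the protons.
6. Freeze those widths and fit just the dimer's rate. The rates that worsen the root-mean-square deviation by 5% indicate its uncertainty.

Check the near-infrared bands against the monomer's, since a coherently shared electron also narrows EPR spectra and has no hopping rate in this model. For Eyring analysis, omit temperatures where a fully delocalized dimer of like size broadens through slow tumbling.

Support comes from just one porphyrin dimer, and the bias argument is theoretical. Test it on your diimide by fitting with the protons in and out.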